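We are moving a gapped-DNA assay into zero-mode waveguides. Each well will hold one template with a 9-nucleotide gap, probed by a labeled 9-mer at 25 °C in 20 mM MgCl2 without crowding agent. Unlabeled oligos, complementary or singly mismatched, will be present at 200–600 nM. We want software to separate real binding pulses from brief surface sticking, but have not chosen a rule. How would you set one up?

Any rule that recognizes real events by their length assumes that the length holds across conditions. Be wary of that when the conditions include something competing for the same site. Besides taking vacancies, it may shorten an occupant's stay, perhaps by taking over contacts as they briefly open.

If you trained a duration filter on probe alone, it could reject real pulses as sticking, especially with the complementary oligo. You would undercount arrivals and conclude that blocking was stronger than it is.

In short gaps, 100–600 nM complementary oligo can markedly shorten probe dwell with no designed toehold. The evidence is clearest in crowded, high-magnesium buffer and is mixed across labs, so in your wells it is a suspicion to test before fixing the rule.

Titrate the matched and mismatched oligos separately from zero to 600 nM, at your fastest usable frame rate and with no duration filter. Record template-free wells alongside, to characterize sticking. For every condition, obtain the dwell distribution, pulse frequency and total bright time above that background. If dwell stays flat, use one cutoff throughout. If it falls, set the cutoff from the shortest-lived condition, and correct each count for the fraction that its own dwell distribution puts below it.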